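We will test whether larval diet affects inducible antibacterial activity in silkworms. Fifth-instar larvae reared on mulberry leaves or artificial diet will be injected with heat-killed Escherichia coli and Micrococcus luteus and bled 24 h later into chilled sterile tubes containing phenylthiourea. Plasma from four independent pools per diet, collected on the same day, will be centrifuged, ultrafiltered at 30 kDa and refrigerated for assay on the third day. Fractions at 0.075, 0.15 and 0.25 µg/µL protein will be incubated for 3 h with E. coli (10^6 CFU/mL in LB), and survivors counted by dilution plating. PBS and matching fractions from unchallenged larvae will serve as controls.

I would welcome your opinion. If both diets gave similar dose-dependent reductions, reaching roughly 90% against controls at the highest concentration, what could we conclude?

Let's follow the activity from larva to colony count. Injection induces the fat body to secrete antibacterial peptides, which we collect in haemolymph. Phenylthiourea limits melanisation, and centrifugation removes the cells. Assuming we keep the filtrate, cecropins and moricin should pass the 30 kDa membrane, while large proteins, complexes and some adsorbed peptide stay behind. Phenylthiourea and any dietary preservatives can pass too, but they should also be in the matching unchallenged fractions, so they are unlikely to explain a challenge-dependent reduction.

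Next the filtrate waits in the refrigerator, where we might worry about proteolysis. To create a false similarity, it would have to remove substantially more activity from the stronger diet group. We have removed most proteases by size, kept the samples cold and stored both groups equally, and these peptides are fairly robust. A modest shared loss is possible, but it is unlikely to alter the comparison.

We then dose by protein, which discards information about how concentrated each plasma was. If one diet gave twice as much of an equally potent filtrate, the curves would still coincide. We can recover that information from the original protein concentrations and volumes.

Finally, the bacteria spend three hours in LB, where controls could grow roughly tenfold or more. A count 90% below control could therefore still be at or above the inoculum. That is real antibacterial activity, but we would need a time-zero count to call it killing.

We could conclude that larvae on both diets mount inducible activity against E. coli, with similar potency per microgram of low-molecular-weight plasma protein at 24 hours. Agreement across graded doses makes an assay ceiling unlikely and argues against a large diet effect on that measure, although small differences and differences in total output per larva remain possible.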